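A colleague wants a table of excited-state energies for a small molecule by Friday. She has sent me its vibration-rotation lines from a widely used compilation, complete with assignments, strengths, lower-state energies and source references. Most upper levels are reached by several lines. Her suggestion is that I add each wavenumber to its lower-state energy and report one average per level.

Those averages depend on the branch letters, which can be wrong on many otherwise sound lines. A wrong letter changes upper J, so I would be blending different levels.

My first task is therefore to find each line in the compilation's parent list by its lower-state assignment, wavenumber and strength, and only afterwards compare upper labels. Trusted energies will settle disputes by showing which allowed level matches E″ + ν. I will fix branch and parity, then average. Little is known about how widespread this is, so I will count the errors here myself.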